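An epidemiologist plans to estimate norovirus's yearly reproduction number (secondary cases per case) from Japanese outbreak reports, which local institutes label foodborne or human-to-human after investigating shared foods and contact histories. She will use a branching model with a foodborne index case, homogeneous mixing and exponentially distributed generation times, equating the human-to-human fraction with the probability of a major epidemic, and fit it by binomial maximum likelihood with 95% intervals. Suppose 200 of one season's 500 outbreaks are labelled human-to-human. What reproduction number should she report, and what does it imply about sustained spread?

Follow one introduction into her dataset. Someone eats contaminated food and infects nobody, starts a short chain, or starts a large one. Many isolated cases and small clusters never get reported. Investigators then label the remainder by apparent route, so a short chain that dies out can be called human-to-human, while a large shared meal is called foodborne. Nothing in that process establishes that a major epidemic occurred.

Her model nevertheless sets the fraction, 0.40, equal to 1 − 1/R, giving R = 1.67 with a 95% interval of about 1.56 to 1.80. That formula returns a value above one for any positive fraction, even one outbreak in 500, so crossing the threshold is built in.

If the label instead means that the index case infected at least one person, the same model's geometric offspring distribution gives 0.40 = R/(1 + R). Then R = 0.67, with an interval of about 0.56 to 0.80. This equally plausible reading reverses the conclusion, and neither interval covers the unreported introductions.

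She should report the 40% share, and give 1.67 only as conditional on her definition, alongside 0.67. These counts cannot establish whether spread is self-sustaining. That requires chain sizes or traced secondary cases.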